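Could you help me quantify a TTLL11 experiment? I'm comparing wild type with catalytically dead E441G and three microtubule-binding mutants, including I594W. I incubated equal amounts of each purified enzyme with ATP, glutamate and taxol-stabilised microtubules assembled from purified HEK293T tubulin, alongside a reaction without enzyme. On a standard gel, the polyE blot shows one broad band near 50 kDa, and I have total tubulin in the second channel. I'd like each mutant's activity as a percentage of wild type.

You can measure that broad band as a whole. Doing so causes trouble in lysates of TTLL11-transfected HEK293T cells, where an unidentified substrate between α- and β-tubulin stays glutamylated by binding mutants. Your reactions contain purified enzyme and purified tubulin, so that problem should not arise, and ordinary densitometry on your present gel is appropriate.

1. Check that neither channel is saturated. Run a dilution series of the wild-type reaction to confirm that your load gives a proportional response for both polyE and total tubulin.
2. Draw one box around the full tubulin band, keeping its size the same in every lane. Subtract local background in each channel, using the same rule throughout.
3. Divide the polyE intensity by the total tubulin intensity to obtain R for each reaction.
4. Calculate percentage activity as 100 × (R_mutant − R_no-enzyme)/(R_wild-type − R_no-enzyme), using controls from the same membrane. The subtraction removes signal from any chains the tubulin carried before the reaction.
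5. Confirm that E441G lies close to the no-enzyme value. If it is clearly higher, look for spillover between lanes or carryover of active enzyme.
6. If you want to describe the percentages as relative rates, run a short time course and choose an incubation during which wild-type signal is still rising linearly. A reaction that has levelled off allows slower mutants to catch up.
7. Repeat with independently assembled reactions, ideally including another enzyme preparation. Keep enzyme concentration, microtubule concentration, temperature and incubation time matched, and show the individual values with their mean and spread.

You can then read a lower percentage as reduced tubulin polyglutamylation under your assay conditions. If a binding mutant retains substantial signal, take that as real residual activity on tubulin at the concentrations you used, and state those concentrations in the figure legend.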